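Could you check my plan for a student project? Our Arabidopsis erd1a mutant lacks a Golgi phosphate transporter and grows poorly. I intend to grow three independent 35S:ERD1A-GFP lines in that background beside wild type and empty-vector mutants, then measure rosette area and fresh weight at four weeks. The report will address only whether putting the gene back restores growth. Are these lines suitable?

Yes. The promoter would matter if you were measuring phosphate release, because very strong ERD1A expression leaves release at least as high as in the knockout. That question needs native-promoter lines. Yours concerns only growth, which the 35S construct does rescue.

Randomize the genotypes across trays, give them the same light and nutrients, and harvest them at the same age. Compare each line's area and weight with both controls. Go ahead with the lines you have, and report recovery toward wild-type size as rescue of growth.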